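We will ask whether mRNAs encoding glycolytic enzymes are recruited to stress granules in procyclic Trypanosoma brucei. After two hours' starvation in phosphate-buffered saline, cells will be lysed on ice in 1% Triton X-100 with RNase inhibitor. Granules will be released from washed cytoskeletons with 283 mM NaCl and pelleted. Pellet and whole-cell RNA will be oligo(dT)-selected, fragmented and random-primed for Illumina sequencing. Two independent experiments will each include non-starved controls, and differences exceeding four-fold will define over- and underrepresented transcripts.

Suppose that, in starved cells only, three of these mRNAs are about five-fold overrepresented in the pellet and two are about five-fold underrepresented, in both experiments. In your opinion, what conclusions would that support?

The pattern appears in both experiments and only after starvation, so constitutive sticking to the pellet is a poor explanation.

Could the two underrepresented mRNAs be inside granules but have lost their poly(A) tails, escaping oligo(dT) capture? To create a five-fold deficit from average recruitment, roughly 80% of their granule copies would have to become uncapturable, while their cytosolic copies and most other granule mRNAs kept their tails. Shortening alone would not suffice, since about 20 adenosines still allow capture. Starvation granules are rich in poly(A)-binding protein and store mRNAs for reuse, while fully deadenylated mRNAs generally decay quickly. Such selective tail loss is too unlikely to alter the interpretation.

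The results would support transcript-selective recruitment during starvation. Three glycolytic mRNAs preferentially enter the granule fraction, and two are relatively excluded, compared with the mRNA population as a whole. These ratios describe relative enrichment, so some copies of the latter two may still be present. Glycolytic mRNAs are therefore sorted individually, and the pathway is not recruited as a group.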